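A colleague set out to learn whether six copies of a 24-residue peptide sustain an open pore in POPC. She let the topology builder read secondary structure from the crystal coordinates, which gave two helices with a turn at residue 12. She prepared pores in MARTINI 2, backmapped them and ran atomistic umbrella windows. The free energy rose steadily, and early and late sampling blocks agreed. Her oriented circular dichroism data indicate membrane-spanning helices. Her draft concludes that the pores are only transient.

The conclusion should wait until she rebuilds the pores with all 24 residues assigned as helical, as her spectra support. Even one turn residue removes helical dihedral restraints and lets a peptide double back inside the pore. Such U shapes stabilize it poorly and may need microseconds to straighten. They can raise the cost by tens of kJ/mol and erase an open-pore minimum. Her sampling blocks could agree simply because both contain the same trapped shapes. A real kink can still form after backmapping.

She should first count spanning and U-shaped peptides in the existing windows, then rebuild as follows.

1. Measure nucleation by ξ, the smoothed fraction of transmembrane cylinder slices holding water or phosphates. Use 0.2 nm coarse-grained and 0.1 nm atomistic slices, enough that flat, bare POPC reads about 0.2.
2. Start with peptides adsorbed on one leaflet. Pull to 0.7 in 50 ns using 30,000 kJ/mol, then wait 5 µs. Should the defect remain unlined, restart with the target raised by 0.025.
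3. Continue to 1 through 500 ns stages about 0.1 apart.
4. Select windows at intervals of 0.05 up to 0.7 and 0.025 afterward. Relax each for 500 ns, then backmap.
5. Simulate each for about 50 ns, using 5,000 kJ/mol up to 0.7 and 10,000 afterward. Remove the first 10 ns and apply weighted histogram analysis.
6. Complete three independent preparations and a bare control. Repeat the shape counts on both sides of backmapping, and look for settled tilts and a profile that flattens as lining starts.

This default has little testing behind it, and other groups' experience varies. She should check its effect against her original run, reported separately as a sensitivity test. A lower number alone does not establish which is right, and evidence of a sharp bend inside pores would favor keeping the turn.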